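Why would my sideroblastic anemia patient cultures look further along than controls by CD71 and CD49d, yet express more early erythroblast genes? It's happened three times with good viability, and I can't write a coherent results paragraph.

My best bet is that the markers are overstating maturity. In heme-deficient, iron-loaded erythroblasts, CD71 and CD49d can both fall while maturation lags, so CD49d isn't an independent check, and repeats reproduce the bias. This may not hold for every genotype, so let morphology set the direction.

The next possibility is a different mix of cells. Early erythroblasts contain far more RNA than late ones, so a small stalled population can dominate bulk expression while most flow events look mature. Third, the same cells may mature at the surface while failing to shut down early genes.

Start with a Perls stain and blinded cytospin counts, scoring nuclear condensation and size, since heme deficiency alters color. Recheck your flow files for a lingering CD49d-high population, allowing for cell size. Young morphology points to misleading markers, while a mixture of early and late cells points to composition. If the defect is in ALAS2, add 1 mM 5-aminolevulinic acid during differentiation to bypass it. More mature forms and fewer ring sideroblasts would implicate heme deficiency.

Next run, sample three time points and add CD235a, band 3, CD105 and a nuclear dye. For qPCR, avoid sorting on the suspect markers, and instead harvest controls earlier, when they look no more mature than the patient cells. If the expression difference disappears, stage probably explains it. If it persists, delay alone is unlikely. Single-cell RNA sequencing with antibody tags is the fallback.

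For now, you could write: "In three experiments, patient cultures showed lower CD71 and CD49d than controls despite higher expression of early erythroblast genes. These markers may not track maturation when heme and iron metabolism are disturbed." Report impaired maturation only if your cytospins support it.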